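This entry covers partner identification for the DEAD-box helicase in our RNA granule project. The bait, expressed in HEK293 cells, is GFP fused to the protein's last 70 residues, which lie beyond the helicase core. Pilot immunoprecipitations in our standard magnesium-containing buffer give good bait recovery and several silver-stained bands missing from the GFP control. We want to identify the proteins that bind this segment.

Use the standard procedure. Special handling matters when a bait has an active helicase core and can shed partners as it turns over ATP. For such baits, we compare wild-type protein in EDTA with magnesium and nucleotide conditions. This fusion contains only the tail, so it has no ATPase cycle to stall.

1. Lyse in cold standard buffer with protease inhibitors. Keep the magnesium, since this bait cannot use it to hydrolyze ATP.
2. Process cells expressing GFP alone in parallel, to reveal proteins that stick to the tag or resin.
3. Bind to anti-GFP beads for one hour at 4°C and wash three times. Keep the timing uniform, because longer washes lose weak binders.
4. Treat a duplicate with RNase, since helicase tails often bind RNA and can collect proteins through it.
5. Submit independent replicates for mass spectrometry and rank hits by enrichment over GFP, so that abundant contaminants do not lead the list.
6. Confirm leading hits with purified tail and partner, because co-precipitation does not establish direct contact.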